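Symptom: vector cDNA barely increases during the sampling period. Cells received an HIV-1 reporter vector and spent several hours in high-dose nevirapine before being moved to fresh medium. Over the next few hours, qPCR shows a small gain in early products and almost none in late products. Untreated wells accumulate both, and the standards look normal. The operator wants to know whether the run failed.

This can be a valid result. Although nevirapine binds reversibly, synthesis in cells can remain suppressed after a medium change. The evidence is limited and the cause is unsettled, so diagnose it in your own cultures.

Repeat with untreated, pulsed and continuously treated wells, changing the medium in all three. Measure both products at removal, hourly afterward and the next day. Divide all values by one untreated reference, because scaling each curve to its own maximum conceals a deficit.

A pulsed curve that tracks continuous treatment shows no detectable restart. One that pulls away, but more slowly than the untreated culture first rose, shows partial recovery. The next-day sample helps separate delay from permanent loss.

Then vary dose, washing and pulse length. Improvement with extra washes suggests carryover: just 1% of a 10 μM dose would roughly halve synthesis. A deficit that grows with pulse length suggests loss of competent particles.

Until you observe a prompt restart, do not treat the medium change as the moment synthesis begins.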